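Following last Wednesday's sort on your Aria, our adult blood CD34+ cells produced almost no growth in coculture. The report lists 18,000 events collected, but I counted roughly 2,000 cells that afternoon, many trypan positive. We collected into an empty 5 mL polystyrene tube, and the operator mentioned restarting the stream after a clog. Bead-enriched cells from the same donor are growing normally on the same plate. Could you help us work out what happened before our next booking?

The likeliest explanation is that the cells were lost and damaged during collection, mainly because the tube was dry, and the clog may have added to it. Your bead-enriched cells largely clear the donor and the coculture. The 18,000 on the report counts sort decisions, so it doesn't tell us how many cells arrived.

- The dry tube is my first suspect. That many droplets amounts to only tens of microlitres, which can dry on the wall, and polystyrene holds a charge that deflects them. Next time, bring 1.5 mL polypropylene tubes coated with serum and containing 300 to 500 µL of medium with 10 to 20% FCS.
- The restart may have shifted the drop delay or side stream, so that we collected the wrong drops or missed the tube. We'll check Wednesday's records and ask the operator whether both were reset. Filtering through 35 to 40 µm mesh just before sorting will reduce the risk of another clog.
- Pressure may have contributed to the deaths if the 70 µm nozzle was fitted. We'll use the 100 µm nozzle at about 20 psi, with a viability dye in the panel.

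Before you commit another donor, let's do a short test with spare PBMCs. We'll verify the drop delay with Accudrop beads, then sort 18,000 cells into a dry tube and 18,000 into a prepared one, and count both. If only the prepared tube does well, collection explains it. Low numbers in both would point to alignment or timing, and good numbers with poor viability to pressure or sample handling.

On the day, keep the cells cold, plate them promptly using your own live count, and hold back some unsorted cells. We can also sort straight into your coculture wells, which avoids losses in the spin. If you only need total CD34+ cells and the bead purity is adequate, you could skip sorting altogether.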